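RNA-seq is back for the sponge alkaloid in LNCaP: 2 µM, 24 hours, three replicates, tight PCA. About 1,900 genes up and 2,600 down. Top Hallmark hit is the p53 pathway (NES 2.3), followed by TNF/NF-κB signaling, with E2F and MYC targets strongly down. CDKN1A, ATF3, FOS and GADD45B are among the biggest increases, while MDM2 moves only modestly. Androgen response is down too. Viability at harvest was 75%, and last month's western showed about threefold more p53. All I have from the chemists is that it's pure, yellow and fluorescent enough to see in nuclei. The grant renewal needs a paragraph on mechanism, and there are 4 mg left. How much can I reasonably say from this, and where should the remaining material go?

You can say that the compound raises p53 and its target transcripts, but p53 dependence is untested and you have no target yet. My best bet is DNA intercalation that disrupts chromatin or transcription. The color and nuclear fluorescence fit a planar DNA binder, and strong induction of short stress genes with little MDM2 fits impaired elongation. An intercalator that destabilizes nucleosomes may also induce p53 targets independently of p53, even as the protein accumulates. That may not hold in every system, so check it in LNCaP. Topoisomerase poisoning is the main alternative. Lower E2F, MYC and androgen signatures could all follow from arrest or transcriptional stress, so I wouldn't claim androgen receptor targeting.

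Before using any material, plot fold change against genomic gene length. Preferential loss of long genes would support an elongation block. Standard normalization hides a global fall in RNA, so some increases may be genes that were merely spared.

For the renewal, you could write: "In LNCaP cells, the alkaloid increases p53 protein approximately threefold, induces p53 target and stress-response genes, and suppresses proliferative programs. Together with its nuclear fluorescence, these findings suggest that it binds DNA and disrupts chromatin, transcription or topoisomerase function. We will test this directly and determine whether the response requires p53."

Assuming a molecular weight near 400, 1 mg makes 250 µL of 10 mM stock, which should cover these experiments in priority order:

- Test DNA binding by absorbance titration and thermal melting, then intercalation by plasmid unwinding.
- Compare p21 induction and viability with and without TP53 knockdown, or ideally knockout, to learn whether p53 is required. Use etoposide, which damages DNA without evicting histones, as the p53-dependent control. If only the alkaloid still induces p21, blot chromatin fractions for histone loss.
- Treat at 0.5, 2 and 5 µM for 2 and 6 hours, and measure EU incorporation, nucleolar NPM1 and γH2AX, with actinomycin D and etoposide as controls. Early loss of RNA synthesis with little γH2AX favors transcriptional stress, whereas strong early γH2AX justifies topoisomerase cleavage assays. Include compound-only wells, since its fluorescence may bleed into your channels.

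Keep the other 3 mg dry, dark and frozen, and postpone animal work until there is a resupply. If DNA binding is negative, use some for thermal proteome profiling to look for a protein target.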